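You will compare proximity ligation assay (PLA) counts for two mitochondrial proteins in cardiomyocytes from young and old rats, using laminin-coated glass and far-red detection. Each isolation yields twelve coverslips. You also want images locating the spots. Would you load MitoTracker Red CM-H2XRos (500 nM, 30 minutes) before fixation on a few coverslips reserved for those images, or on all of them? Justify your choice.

Loading all of them makes one specimen serve two measurements. Preparing for one can disturb the other, and the disturbance may vary with how much label each group absorbs.

Dye uptake follows membrane potential, which may change with age. Any loss of spots could therefore create or conceal an age difference.

I would stain only a few. With green Duolink detection, this dye can reduce PLA counts, for an unknown reason. Interference with far-red detection is only a suspicion, but there are enough coverslips to avoid the risk. I would count unstained cells and use the stained ones for location and mitochondrial content, switching to immunofluorescence for content if potential differs. Before ever combining the readouts, I would compare identically imaged stained and unstained cells at both ages, requiring any loss to be similar and small beside the age effect.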